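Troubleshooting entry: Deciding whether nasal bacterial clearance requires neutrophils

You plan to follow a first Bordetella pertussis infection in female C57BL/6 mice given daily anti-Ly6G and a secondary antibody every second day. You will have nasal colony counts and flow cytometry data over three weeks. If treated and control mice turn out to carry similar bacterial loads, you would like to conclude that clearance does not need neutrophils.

Likely problem: Similar loads could mean that the relevant cells never left. This regimen keeps nasal Siglec-F+ neutrophils low, but its effect on Siglec-F− neutrophils is less consistent, and a combined count cannot tell you which fell. Results are not uniform across labs, so verify the pattern locally.

Possible cause: The antibody may hinder Siglec-F+ recruitment, or marrow may replenish only the Siglec-F− pool. Neither explanation is established.

Procedure:

1. Choose a required depletion level for each subset in advance.
2. Schedule harvests for days 7, 14 and 21, each including infected controls given isotype and the same secondary.
3. Ten minutes before euthanasia, inject 1.5 µg PE-conjugated anti-CD45 in 200 µl PBS intravenously to mark circulating cells.
4. Stain surface markers, keeping Siglec-F out of the dump channel.
5. Fix, permeabilise and stain Ly6G inside the cells, since the treatment masks it outside. This staining is serviceable, although it is not proven superior to alternatives.
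6. Select CD11b+ Ly6G+ cells without the intravenous label, and divide them by Siglec-F. Record percentages and absolute numbers for each subset, tissue and day.
7. Calculate percentage depletion for each as 100 × (1 − mean treated count / mean same-day control count), with a confidence interval.

Interpretation: The comparison with your thresholds is the step that matters most. It establishes whether depletion was adequate, without improving it or revealing a mechanism. An interval that straddles its threshold is inconclusive. If one subset falls short, you cannot rule out its role, nor can you attribute an effect solely to the other. If both fall short, sort out the depletion before interpreting colony counts. When both intervals lie above their thresholds at every harvest, treat both subsets as depleted and proceed to the bacterial comparison.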